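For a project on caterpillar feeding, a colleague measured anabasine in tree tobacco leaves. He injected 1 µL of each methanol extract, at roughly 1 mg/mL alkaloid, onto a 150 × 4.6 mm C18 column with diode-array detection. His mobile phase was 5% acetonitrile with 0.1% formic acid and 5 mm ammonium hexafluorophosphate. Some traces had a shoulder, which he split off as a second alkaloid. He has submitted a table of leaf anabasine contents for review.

Accepting this table could understate anabasine and credit some leaves with an alkaloid they do not contain. When a polar base is held on C18 by a sparse chaotropic anion, methanolic injections can produce shoulders that come and go. Staying below 0.1% of the void volume does not rule this out. The behaviour is known for nicotine on limited evidence, so it needs checking for anabasine.

He should first inject his most concentrated extract about six times, unchanged, and overlay the traces. Differences among leaves cannot explain a shoulder that changes within one vial.

The main correction is to increase hexafluorophosphate to about 20 mM, preferably with extracts and standards redissolved in mobile phase. Injecting 0.5 µL is the fallback if salt and solvent are fixed. He should then repeat the overlay.

If variation persists, comparing the two solvents at equal load, then changing volume at constant mass, will distinguish solvent trouble from overload. Any surviving shoulder needs a UV spectral comparison before being assigned to another compound. Only then should he rebuild the table.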